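Millions of small RNA reads from a handful of wild grasses can yield no recognisable virus, even when most of the plants carry one. Those RNAs are fragments made by the plant's defences, which may be subdued in long-standing infections. That explanation is unproven, but the method does need both a virus and a host response.

Whenever you need two things to see one, a blank is ambiguous. Now let's take that to a fish farm.

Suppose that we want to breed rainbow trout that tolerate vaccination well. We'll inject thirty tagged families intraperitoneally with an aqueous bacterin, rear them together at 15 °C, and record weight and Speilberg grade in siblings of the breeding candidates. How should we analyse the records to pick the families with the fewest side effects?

Before choosing a model, look at what earns a fish its grade. Here too, two things are needed, so cases with only one will disappear. The fish must react, as the plant must be infected, and it must form adhesions, as the plant must make fragments. A family that reacts without adhesions will look tolerant, and we might breed from it.

Rainbow trout do develop pigment without adhesions, even after plain bacterin, and the scale counts pigment only at grades five and six. So collect separate traits. At about three and ten weeks, grade pigment from zero to three, and adhesions likewise. Note distension before opening the fish, and fluid afterwards. Stain injection sites and organs with martius scarlet blue for the fibrin that no gross score detects. Then compare families on each trait within each sampling, using buffer-injected and uninjected fish to establish the background.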